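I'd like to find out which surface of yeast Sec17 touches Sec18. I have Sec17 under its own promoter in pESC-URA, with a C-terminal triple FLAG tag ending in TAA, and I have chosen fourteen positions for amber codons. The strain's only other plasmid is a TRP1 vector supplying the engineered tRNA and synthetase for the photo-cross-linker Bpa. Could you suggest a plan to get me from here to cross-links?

Most people would start by making amber mutants directly in the existing construct, and that is right here. A backbone needs repair first when its LEU2 marker brings along the neighboring leucine tRNA gene, which in pESC-LEU is reported to greatly reduce Bpa incorporation. Your plasmids use URA3 and TRP1, so that marker fragment is absent.

1. Make a few mutants with one amber codon each, including a known contact position. Keep the parent as a control.
2. Grow them with and without 0.5 mM Bpa and blot for FLAG. Full-length Sec17 should depend on Bpa. A substantial band without it indicates background readthrough, which is why complementation alone cannot prove incorporation.
3. Irradiate cells on ice at 365 nm, delivering about 54 kJ per square meter over 15 minutes. The known contact should give a shifted band that requires both Bpa and light.
4. Once that works, build and test the remaining mutants.

Bpa reaches only about 3 angstroms, so a negative position could still lie near the Sec18 interface.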